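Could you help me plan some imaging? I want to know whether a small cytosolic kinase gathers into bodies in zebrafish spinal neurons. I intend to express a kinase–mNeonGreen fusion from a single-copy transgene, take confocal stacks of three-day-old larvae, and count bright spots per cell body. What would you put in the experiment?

Include mNeonGreen alone, matching promoter, expression, neurons and age. Unfused, it forms foci in some C. elegans neuronal cell bodies, more weakly but still visibly at single copy. Monomeric EYFP (mEYFP, carrying A206K) stays diffuse there, so build that fusion too.

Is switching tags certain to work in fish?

No. The contrast isn't established for fish or for fusions, so image mEYFP alone as well, across many cells. Treat the spots as possible tag artefacts until they also appear with mEYFP or by antibody staining of the untagged kinase.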